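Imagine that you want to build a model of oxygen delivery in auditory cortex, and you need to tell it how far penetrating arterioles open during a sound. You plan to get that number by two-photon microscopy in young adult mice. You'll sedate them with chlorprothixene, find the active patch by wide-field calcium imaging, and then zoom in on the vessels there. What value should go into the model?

A vascular physiologist would stop you at the word chlorprothixene. That sedative can take away most of the sound-evoked dilation while your wide-field calcium patch lights up much as usual. So you find the right place, measure the vessel beautifully, and hand your model a number that is far too small.

Could you just scale it up? No, because we have example recordings to go on and no trustworthy average, and not every lab gets the same result. You have to look for yourself. Take a few mice and return to the same arterioles on three different days, once awake, once sedated and once under 1% isoflurane. Each time, measure resting diameter and the percentage increase with sound.

If you simply needed a dilation to study and couldn't work awake, about 1% isoflurane would be the fallback. But that dilation is bigger, arrives later and spreads further than the awake one, so it would mislead this model too. You are modelling normal oxygen delivery, so give it the awake measurements.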